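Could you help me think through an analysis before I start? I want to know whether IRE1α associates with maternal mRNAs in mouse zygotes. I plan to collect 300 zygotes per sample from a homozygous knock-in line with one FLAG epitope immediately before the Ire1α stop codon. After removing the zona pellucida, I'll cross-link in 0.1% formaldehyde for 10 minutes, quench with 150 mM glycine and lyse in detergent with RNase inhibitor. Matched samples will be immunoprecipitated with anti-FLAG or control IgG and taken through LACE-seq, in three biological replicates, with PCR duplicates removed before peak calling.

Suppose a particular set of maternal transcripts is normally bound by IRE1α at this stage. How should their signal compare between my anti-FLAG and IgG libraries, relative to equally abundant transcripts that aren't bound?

The tightest constraint is how many molecules reach the library. As rough estimates, 300 zygotes contain 7 µg of protein and a few billion mRNAs. Assuming 10,000–100,000 IRE1α molecules per zygote gives 3–30 million tagged proteins, so the antibody will be in vast excess. If a tenth carry RNA and about 1% of those survive cross-linking, capture and library preparation, you recover roughly 3,000–30,000 unique fragments. That is sparse, but enough to show enrichment across a target set, and LACE-seq was designed for such small inputs. Recovery would have to be about a hundredfold worse to leave only scattered reads.

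A second concern is that IRE1α cuts and releases RNA, so contacts may be brief compared with a ten-minute fixation. However, formaldehyde samples whichever contacts exist throughout that period, and it penetrates an 80 µm zygote within seconds to a minute. At 0.1%, it is about 33 mM, far in excess of its targets, and 150 mM glycine provides a severalfold excess for quenching. This mild treatment should retain some complexes while leaving most FLAG epitopes accessible and the protein extractable. Rapidly cleaved targets will be under-represented, but that weakens enrichment without reversing it.

Third, fixation could capture bystander RNAs on nearby ER ribosomes, which IgG would not reproduce. Light cross-linking limits this, and bystanders would need to be recovered as efficiently as bound RNAs to erase the contrast. Comparing against unbound ER-translated transcripts would reveal any such contribution.

I expect the bound set to show a higher anti-FLAG to IgG ratio than equally abundant unbound transcripts, plausibly by severalfold, while unbound transcripts stay near the background ratio. The difference will be clearest across the whole set, since rare transcripts and sparse IgG counts will give noisy individual ratios. You can read it as association with IRE1α, although formaldehyde does not establish direct contact.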